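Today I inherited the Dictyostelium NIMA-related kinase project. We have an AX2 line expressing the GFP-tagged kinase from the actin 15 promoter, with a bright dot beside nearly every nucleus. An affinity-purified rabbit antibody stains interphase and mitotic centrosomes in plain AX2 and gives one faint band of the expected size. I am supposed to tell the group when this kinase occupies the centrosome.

I cannot answer that yet. Actin 15 expression could keep a transient kinase on the centrosome, while the antibody might see a permanent coiled-coil protein that comigrates with it. Two unrelated artifacts would then match perfectly. Cross-reaction is only a guess, which I can test by staining depleted cells.

The real job is to knock mNeonGreen into the end of the kinase gene, using 500–700 base pair arms, dropping the stop codon and adding no promoter. Genomic PCR will confirm replacement. That faint band suggests dim cells, so I will also prepare a tandem tag. Any extra brightness must come from the tag.

With red tubulin coexpressed, I will take spinning-disk stacks of random fields every 15 seconds. Counting from interphase microtubule breakdown, I will record arrival and departure (t), anaphase onset (A) and cytokinesis (C), then calculate t/A for early events and (t−A)/(C−A) for late ones.

If growth, development and mitotic duration match AX2, I will favor these movies, although a dark centrosome only means "not detectable."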